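A chemist would naturally expect DNA strand-exchange rates to hold for peptide nucleic acid, a synthetic mimic. Yet displacing DNA from the mimic can be tenfold slower or worse, probably partly because stronger pairs must break.

Similarly, CT software corrects for body size using iodine's response to two X-ray energies. Calcium's response changes less with size, so sequential abdominal scans underestimate it. Each rule lends one material's properties to another.

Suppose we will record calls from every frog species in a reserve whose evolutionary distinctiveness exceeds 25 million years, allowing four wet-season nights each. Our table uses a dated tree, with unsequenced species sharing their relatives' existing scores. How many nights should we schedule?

Some values here are also on loan, so they probably reflect their donors more than their recipients.

| Case | Source | Recipient |
|---|---|---|
| Exchange | DNA | Mimic |
| CT | Iodine | Calcium |
| Frogs | Sequenced species | Unsequenced species |

The analogy cannot give the direction. Sharing happens to run about a third to a half low, so we could omit qualifying frogs and schedule too few nights.

Do not apply the cutoff to imputed and tree-derived scores alike, since only the latter may be sound. Results are mixed across labs, so check this clade. Constrain missing species to their genus or family on the whole clade's dated phylogeny, sample complete trees, and take median fair-proportion scores. Then filter to the reserve and allow four nights per qualifying species.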